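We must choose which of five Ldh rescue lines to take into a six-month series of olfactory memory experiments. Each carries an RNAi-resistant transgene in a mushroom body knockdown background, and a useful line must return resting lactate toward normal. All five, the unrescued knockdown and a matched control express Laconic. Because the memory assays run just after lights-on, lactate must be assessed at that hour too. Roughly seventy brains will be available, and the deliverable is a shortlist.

The shortlist will rest on brains fixed just after lights-on. Imaging seventy live would confound line with time of day, and it is unnecessary because Laconic preserves relative resting differences through short, cold fixation.

1. Dissect interleaved genotypes in PBS with equally brief delays, fix for 35 minutes in ice-cold 4% paraformaldehyde, rinse, and mount in one medium.
2. Process brains exposed to 40 mM lactate or PBS alongside them. Require a lower ratio with lactate, and use the scatter to judge whether replication is adequate.
3. Image that day with 458 nm excitation, unmix background, and obtain each brain's YFP/CFP separately for γ and α lobes.
4. Require unrescued knockdown to raise the γ ratio, indicating lactate loss, without affecting α. Otherwise, apparent rescue is meaningless.
5. Shortlist lines whose γ ratios fall clearly below knockdown and approach control. In separate Pyronic flies, check that rescue reverses the knockdown's lowered ratio.

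Evidence for this readout is limited to the direction of differences, so we will not convert ratios into a percentage of lactate restored.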